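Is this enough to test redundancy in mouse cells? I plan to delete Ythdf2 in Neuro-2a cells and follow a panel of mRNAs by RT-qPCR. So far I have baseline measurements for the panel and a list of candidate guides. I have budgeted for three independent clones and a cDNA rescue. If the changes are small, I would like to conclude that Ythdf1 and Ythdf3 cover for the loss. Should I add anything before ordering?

Add a check of which family members your cells actually make. A wild-type line can be missing one. Human HAP1 cells, for example, can lack FASTKD2, although this differs between laboratories and says nothing certain about your line. Deleting a silent target removes nothing, while deleting the relative of a silent gene leaves two members missing. Your clones and rescue would all share that background, so they could not reveal it.

1. Test your own parental stock for all three members by RT-PCR and immunoblot, with reagents that distinguish them. Include a line known to express each, so you can tell absence from assay failure. For a mitochondrial family, you would also blot enriched mitochondria with a mitochondrial loading control.

2. If YTHDF2 is missing, change to an expressing line, or introduce it and compare with empty vector.

3. If a paralog is missing, report that and limit compensation claims to the expressed members. Restore it in both parent and knockout, or repeat the deletion in a line expressing both. A weaker knockout effect after restoration supports compensation.

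4. After editing, blot the family again, along with related RNA decay factors. Losing one protein can lower or raise another, making part of the phenotype indirect. Confirm that rescue returns these levels to parental values.

5. Compare single and double knockouts for each transcript, measuring precursor and mature RNA. Relatives may cooperate on one transcript and oppose each other on another, which a panel average would hide.

6. Measure translation before claiming functional loss, because protein synthesis can hold up despite a large fall in mRNA.

The first step matters most, so do it before ordering. If all three proteins are present and the other two stay unchanged after editing, interpret the single knockout as usual.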